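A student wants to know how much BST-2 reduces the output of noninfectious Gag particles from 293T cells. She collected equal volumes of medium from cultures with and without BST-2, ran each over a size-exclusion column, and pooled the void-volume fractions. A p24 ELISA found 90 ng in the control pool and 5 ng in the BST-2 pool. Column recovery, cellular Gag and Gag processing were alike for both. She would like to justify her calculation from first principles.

Capsid antigen in culture medium is the sum of a particle contribution, P, and a free contribution, S. With subscripts c for control and b for BST-2, an ELISA therefore gives

R = (Pc + Sc) / (Pb + Sb).

Tethering lowers Pb without necessarily lowering Sb. In medium that has only been clarified, Sb can dominate the denominator, making a particle effect of a few dozenfold look smaller than tenfold. R is then only a probable lower bound. This is not seen in every laboratory, so anyone assaying whole medium should check how much antigen pellets in each condition.

This student, however, assayed the void volume of a size-exclusion column. Particles elute there, while free capsid protein enters the pores and emerges later. Both S terms are thus close to zero, and the equal recoveries cancel, leaving

R = Pc / Pb = 90 / 5 = 18.

Ordinary division is correct. Since expression and processing match, she can report an 18-fold reduction in released particle-associated Gag. This is also the reduction in particle number if the particles contain comparable amounts of Gag.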